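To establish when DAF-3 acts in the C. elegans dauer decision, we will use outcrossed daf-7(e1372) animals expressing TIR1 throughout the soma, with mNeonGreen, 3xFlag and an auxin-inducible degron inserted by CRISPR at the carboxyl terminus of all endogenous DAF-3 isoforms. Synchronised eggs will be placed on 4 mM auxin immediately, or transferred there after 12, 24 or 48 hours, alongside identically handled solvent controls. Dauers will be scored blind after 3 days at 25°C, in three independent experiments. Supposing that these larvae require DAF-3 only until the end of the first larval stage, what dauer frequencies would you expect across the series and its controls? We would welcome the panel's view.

Solvent controls should form nearly 100% dauers, since daf-7(e1372) is strongly dauer-constitutive at 25°C. Auxin from 0 or 12 hours should remove DAF-3 before L1 ends, at roughly 18 to 22 hours, giving few dauers. Transfers at 24 or 48 hours should resemble controls, although slow developers could lower the 24-hour value somewhat.

Could the tag itself disable DAF-3? That would suppress dauer formation without auxin, but every group carries the same tag, and the solvent controls would expose any serious impairment. A mild defect would lower the baseline without creating a dependence on transfer time. The expectation therefore holds: low, low, high and high across the series, with uniformly high controls.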